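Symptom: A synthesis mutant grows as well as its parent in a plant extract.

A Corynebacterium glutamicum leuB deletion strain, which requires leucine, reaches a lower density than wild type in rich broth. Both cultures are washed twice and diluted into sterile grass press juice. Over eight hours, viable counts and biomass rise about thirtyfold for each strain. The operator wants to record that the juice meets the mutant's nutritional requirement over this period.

Assessment: Normal growth after a rich preculture can mislead when the missing product is a trace cofactor, such as a vitamin or quinone. These molecules stay with washed cells and work catalytically, so a small reserve can support several divisions, even in a strain that looked deficient in broth. Such mutants need retesting after growth in defined medium with limiting cofactor, together with an add-back control.

This strain lacks leucine, which is consumed in bulk to build protein. A thirtyfold gain in biomass means that about 97 percent of the final material is new. The free leucine inside the inoculum could provide only a tiny part of that, and recycling old protein gives no net gain. Washing has removed the leftover broth. The leucine, or a usable source of it, therefore came from the juice.

Action: Accept the ordinary interpretation without preparing a depleted inoculum. Calculate log2(final count/initial count), which gives about five doublings, and compare the strains across replicates. Record that the juice satisfies the leucine requirement for the duration and cell density tested.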